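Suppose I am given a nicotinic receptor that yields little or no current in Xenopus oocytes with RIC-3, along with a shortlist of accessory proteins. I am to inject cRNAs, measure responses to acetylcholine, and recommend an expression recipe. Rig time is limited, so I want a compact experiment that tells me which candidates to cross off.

Above all, I must add each candidate to RIC-3 by itself as well as in the pool, even those described as partners. With a RIC-3 baseline and a trusted related receptor, that makes my layout, all from one batch and recorded on the same day.

Testing only the pool would save rig time, but a failure would let me cross off nothing. NRA-2 coaxes a small current from otherwise silent Brugia malayi ACR-16, and even adding its supposed partner NRA-4 lowers that current. How widely this applies is unsettled, so I'll let my own groups answer for this receptor. I also can't skip the pool, because the levamisole receptor of nematodes depends on a combination.

I'll repeat the leading group with new oocytes. If the pool does worse, the helpers might be interfering, or their cRNAs might be competing for translation. Matching total RNA with an unrelated cRNA is how I'd separate those. Silence in every test group would say nothing about pooling, and I'd try pairs next.

My recipe will use the strongest single addition unless the pool holds level with it or wins.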